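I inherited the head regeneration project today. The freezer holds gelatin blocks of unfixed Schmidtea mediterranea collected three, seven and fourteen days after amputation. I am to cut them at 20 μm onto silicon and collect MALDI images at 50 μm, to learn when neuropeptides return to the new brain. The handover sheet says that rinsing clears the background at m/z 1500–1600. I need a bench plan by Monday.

What catches my eye is that unfixed regenerating tissue will be wetted and must then be dried. The newest tissue is especially delicate, and if it cracks or falls away, I could mistake the hole for peptides that have not yet returned.

Would a desiccator be kinder than nitrogen? Both can crack these sections. The probable stress is capillary pressure, about 2γ/r, where γ is surface tension and r is pore radius. For isopropanol and a 100 nm radius, that is roughly 0.4 MPa, and evaporation speed appears nowhere in the formula. I need to get rid of the liquid–gas boundary itself, so I will book the electron microscopy unit's critical point dryer.

I will photograph each section, dip it in ice-cold 150 mM ammonium acetate for 10 s, and move it at once to pure isopropanol for 30 s. Then comes the part I must get right: it goes into about 10 ml of isopropanol in the chamber, fully covered, without drying on the way.

I will run in bone-dry liquid CO₂ slowly for 90 s and at normal flow for 30 s, then purge for 4 min, or longer if this machine leaves solvent behind. After 4 min above 1200 psi and 31 °C, I will ease down to 550 psi, maintaining warmth to prevent condensation, and vent.

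Next I will sublime α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm². To draw peptides into it, I will allow 225 s at 85 °C in a humidity chamber with 1 ml of 5% acetic acid.

I have no firm figures for crack reduction or peptide recovery, and tissue can still go missing. I will therefore take a second photograph before coating and examine each regenerating tip. Before comparing days, I also want the background peaks gone and familiar neuropeptides over the ganglia, as located in nuclear-stained sections.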